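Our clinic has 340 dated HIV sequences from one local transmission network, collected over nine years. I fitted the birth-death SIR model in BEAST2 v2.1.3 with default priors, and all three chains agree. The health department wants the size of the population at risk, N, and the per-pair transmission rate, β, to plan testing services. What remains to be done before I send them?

Cross-check N and β using approximate Bayesian computation with a tree-shape kernel. Simulate about ten trees per parameter proposal, average their normalized similarity to your dated tree, and favor higher-scoring proposals.

Even converged default runs can inflate N roughly fivefold and shrink β roughly tenfold. Suspect this if BEAST2 gives higher N and lower β but a broadly similar βN. Keep its removal and sampling rates, which the kernel approach estimates less accurately. Findings vary between labs, so test both pipelines on simulated alignments resembling yours before reporting.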